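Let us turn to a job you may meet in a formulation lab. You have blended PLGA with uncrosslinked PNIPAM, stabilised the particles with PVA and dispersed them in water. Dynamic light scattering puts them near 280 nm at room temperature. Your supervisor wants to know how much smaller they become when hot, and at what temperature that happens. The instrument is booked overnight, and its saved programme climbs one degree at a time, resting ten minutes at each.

That programme heats at under 0.1 °C/min, and it could hide nearly all the shrinkage. With uncrosslinked PNIPAM, hot size depends on how quickly you cross the transition, around 32–35 °C. Particles that would halve in diameter on sudden heating may lose less than a tenth overnight. Longer rests will not help, because in water the effect of heating rate persists.

So give each question its own run. For the amount, take five readings at 25 °C, go straight to 60 °C at 10 °C/min or more, allow about 30 seconds to settle and take five more. Cool, check that the original distribution returns, and complete three to five cycles at one concentration. Quote 100×(1 − hot diameter/cold diameter) alongside the rate the sample achieved and the distribution weighting.

For the temperature, step from 30 to 36 °C by single degrees, then visit 38, 40 and 60 °C. Expect this run to finish at a larger size.

Should you move to PBS or saline, read promptly, since hot PNIPAM can aggregate there for hours. Always state the medium and time since heating.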